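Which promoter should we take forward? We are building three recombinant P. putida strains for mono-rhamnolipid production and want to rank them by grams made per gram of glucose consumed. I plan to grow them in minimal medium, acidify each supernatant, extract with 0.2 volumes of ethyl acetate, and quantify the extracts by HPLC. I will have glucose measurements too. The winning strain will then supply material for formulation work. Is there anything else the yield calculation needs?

It needs a titer measured before extraction. Your procedure removes nearly all the rhamnolipid from the water, but around a third to three quarters of it does not show up in the clear ethyl acetate. The extracts would understate production, and you cannot assume that every strain would be understated equally. Finding the water empty afterward would not validate them.

For the ranking, treat cell-free supernatant with acetonitrile and run it directly on the HPLC. Correct for dilution, then divide the grams of rhamnolipid made by the grams of glucose consumed.

For the formulation supply, extract at pH 3. You will get less interphase between the liquids than at pH 1, 6 or 8, but should still allow for losing a third or more. Use your 0.2 volumes, shake for 30 minutes at 250 rpm and room temperature, and centrifuge. Multiply the clear solvent's concentration by its measured volume and divide by the starting rhamnolipid mass to obtain recovery. Hold on to the interphase until the masses add up.

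Choose the promoter from the direct titers, and plan supply from the measured recovery.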